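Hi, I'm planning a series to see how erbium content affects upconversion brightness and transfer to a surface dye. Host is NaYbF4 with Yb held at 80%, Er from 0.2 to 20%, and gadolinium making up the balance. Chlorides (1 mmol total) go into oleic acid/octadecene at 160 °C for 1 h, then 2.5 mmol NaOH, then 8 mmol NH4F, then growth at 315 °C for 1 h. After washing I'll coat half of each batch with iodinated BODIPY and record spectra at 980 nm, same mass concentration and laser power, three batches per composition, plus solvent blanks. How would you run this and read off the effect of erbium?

Let's follow the lanthanides from the flask to the spectrum. Yb stays at 80%, so as Er rises from 0.2 to 20%, Gd falls from 19.8% to zero. We are changing two ingredients, and although Gd is optically silent here, it is active during growth. The larger Gd ion favours nucleation of the hexagonal phase and gives smaller particles. Yb-rich fluorides without it tend to form few hexagonal nuclei, which grow large, and may retain some cubic material. Er is close to Yb in size and cannot take over that role. We should therefore expect larger particles toward the high-Er end, possibly severalfold larger.

Next we follow the 980 nm energy. Yb absorbs it and passes it among its neighbours until it reaches Er or is lost at the surface. At 80% Yb that migration is efficient, so size strongly affects brightness. Doubling the diameter halves the surface per unit mass, which can rival the erbium effect and hide concentration quenching.

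Finally, the dye accepts nonradiative transfer only from Er within a few nanometres. For a rough 3 nm reach, that covers about two thirds of a 20 nm sphere but under a third of a 60 nm one. Larger particles can thus look brighter while transferring less, and equal mass concentration corrects neither effect.

As planned, we could rank the recipes but could not attribute the trend to erbium. I would use Y as the balance, since it closely matches Er in radius, and tune growth or use common seeds to obtain small particles of matched size. We should check the 0.2 and 20% endpoints by TEM and XRD first, then every batch, with composition confirmed by ICP. Among size-matched hexagonal samples, we can compare integrated emission per absorbed 980 nm light. At matched dye coverage per area, we can then assess transfer from sensitized dye signal and Er lifetime shortening against the uncoated halves, since dimmer green emission alone also includes reabsorption.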